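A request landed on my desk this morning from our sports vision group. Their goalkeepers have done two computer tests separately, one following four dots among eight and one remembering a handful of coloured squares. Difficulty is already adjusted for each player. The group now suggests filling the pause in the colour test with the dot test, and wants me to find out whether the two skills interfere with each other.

Start both tasks at the same moment: that is my first change. Filling the memory pause with tracking can load the loss onto colours and mask any tracking cost, however well difficulty is matched. I'll cue dots and show squares together, blank the colours during motion, present both probes together, and only then reveal the one randomly selected question. I'll compare each skill with its solo score on identical displays. The supporting evidence is slim, so I'll check players individually and question timing or priority if only one skill declines.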